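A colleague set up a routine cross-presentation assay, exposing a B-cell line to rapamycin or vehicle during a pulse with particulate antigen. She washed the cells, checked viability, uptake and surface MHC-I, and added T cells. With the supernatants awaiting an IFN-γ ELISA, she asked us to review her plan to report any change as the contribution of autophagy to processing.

She should anticipate a fall that may have nothing to do with processing. Limited evidence indicates that rapamycin can dampen even minimal-peptide responses after washout, while all three of her checks look normal. She should repeat the assay with particles and peptide at matched, subsaturating responses. For each antigen, she should calculate R, the drug-to-vehicle IFN-γ ratio, and test ln(R particles) − ln(R peptide) against zero across experiments. Equal proportional falls suggest general suppression. Assuming such suppression scales both arms alike, only a difference between them, unexplained by uptake, points to processing.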